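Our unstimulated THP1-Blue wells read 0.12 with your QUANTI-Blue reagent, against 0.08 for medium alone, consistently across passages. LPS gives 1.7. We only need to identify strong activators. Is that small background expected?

Yes, that background is expected. THP1-Blue cells have a little basal NF-κB activity and release some SEAP without stimulation, so they normally read slightly above medium alone. A steady difference of 0.04, against an LPS signal of 1.7, gives you plenty of room to identify strong activators, and I wouldn't change the assay.

Keep medium blanks, vehicle-treated cells and LPS on each plate, subtract the blank, and use the same development time throughout. A reasonable starting cutoff is 20 to 30% of the LPS response above unstimulated cells, or a raw reading of about 0.45 to 0.6 with your numbers. Confirm hits with a short dilution series, including wells without cells for any samples that are coloured or might contain their own phosphatase.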